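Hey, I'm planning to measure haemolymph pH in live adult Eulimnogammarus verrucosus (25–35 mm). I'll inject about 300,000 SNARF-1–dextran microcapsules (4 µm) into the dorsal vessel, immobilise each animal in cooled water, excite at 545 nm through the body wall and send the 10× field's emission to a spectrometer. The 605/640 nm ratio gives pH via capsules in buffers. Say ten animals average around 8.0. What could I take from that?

My first thought is that 8.0 is believable for a cold crustacean, but a biased reading could look just as believable. The calibration assumes that the light reaching the spectrometer has the same spectrum as light from capsules in buffer, so I need to ask what the animal changes.

A 10× field collects from cuticle and underlying tissue as well as capsules, and green excitation can produce red autofluorescence from tissue pigments and gut contents. SNARF-1 is past its pKa at pH 8, so the 605 nm signal is relatively weak and vulnerable to added background. A bright cluster of capsules might swamp that background, but dispersed ones might not, and I see no uninjected measurement to tell me which applies.

The emission also has to cross the body wall of a strongly pigmented adult. Crustacean carotenoid-protein pigments can absorb in the orange and red, so I can't assume equal transmission at 605 and 640 nm. Brighter capsules wouldn't fix that. As a rough estimate, a 10–20% ratio error could shift the answer by 0.1–0.3 units, and more as the curve flattens at alkaline pH. Distortion of that size seems quite plausible, and averaging ten similarly coloured animals would preserve it.

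I also wonder about buffer standing in for haemolymph, since proteins, ionic strength and temperature can shift the encapsulated dye's response, plausibly by a tenth of a unit or more.

So I would take 8.0 as an apparent pH, consistent with mildly alkaline haemolymph but with a bias whose size and direction need testing. I would record and subtract each animal's pre-injection spectrum at the same site, calibrate in haemolymph at the working temperature, and read capsules of known pH through excised body wall. Agreement with a microelectrode reading of freshly drawn haemolymph would then justify reporting an absolute value.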